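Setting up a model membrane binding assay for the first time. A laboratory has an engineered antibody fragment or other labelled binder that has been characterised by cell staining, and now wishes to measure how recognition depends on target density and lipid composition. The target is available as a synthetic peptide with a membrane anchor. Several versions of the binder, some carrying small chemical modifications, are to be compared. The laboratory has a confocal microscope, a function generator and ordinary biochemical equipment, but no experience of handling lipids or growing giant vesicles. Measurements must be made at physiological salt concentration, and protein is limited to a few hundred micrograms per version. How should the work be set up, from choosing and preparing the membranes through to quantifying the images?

I'd start with bilayers on 5 µm silica beads. They tolerate physiological salt, need little protein and are much easier for beginners than giant vesicles.

1. Use POPC with about 0.1 mol% of a lipid dye spectrally separate from the binder. Add anchored peptide at 0, 0.01, 0.03, 0.1, 0.3 and 1 mol%. Later, try 30% cholesterol or 10 to 20% POPS.
2. Mix in solvent using glass vials and syringes, dry under nitrogen, then leave under vacuum for two hours. Hydrate to 1 mg/ml in 20 mM HEPES, 150 mM NaCl, pH 7.4. Extrude 21 times through 100 nm pores, or sonicate until nearly clear.
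3. Mix clean beads with excess vesicles for 30 to 60 minutes, then wash three times. Always keep them submerged, because air destroys bilayers. Check for even rims and recovery after bleaching a patch.
4. Block glass-bottomed wells with BSA. Titrate binder from 1 µM in threefold steps in 50 µl, which costs about 4 µg per curve for a Fab. Use few beads to avoid depletion, and compare one and two hours to confirm equilibrium.
5. Image unwashed at the equator with fixed, unsaturated settings. Include peptide-free beads for every version and composition, since modifications can cause lipid binding themselves. Aromatic groups can do this, especially with cholesterol or phosphatidylethanolamine, even when the binder ignores target-negative cells, whose sugar coat probably shields them.
6. Find rims in the lipid channel, measure binder intensity there, and subtract the matching peptide-free signal. Correct for each version's labelling, and fit apparent Kd and plateau using about 50 beads per condition and three independent preparations. Treat densities as nominal unless you measure peptide incorporation.

If peptide-free membranes light up, try mimicking that coat with DSPE-PEG2000. For each composition, titrate 0 to 5 mol% against your stickiest version and keep the lowest level that gives background signal. About 3 mol% is a starting point for giant vesicles but may not transfer to beads, so recheck bleaching recovery and target binding. Omit PEG when measuring lipid affinity itself.

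Giant vesicles are better if you need free-standing membranes or phase separation. Grow them by swelling on dried PVA gel in buffered sucrose, then settle them in saline of matched osmolarity. Your function generator would also allow electroformation on ITO slides, at roughly 1 to 2 V and 10 Hz for two hours in sucrose, but that standard protocol works poorly in salt, so transfer to saline afterwards.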